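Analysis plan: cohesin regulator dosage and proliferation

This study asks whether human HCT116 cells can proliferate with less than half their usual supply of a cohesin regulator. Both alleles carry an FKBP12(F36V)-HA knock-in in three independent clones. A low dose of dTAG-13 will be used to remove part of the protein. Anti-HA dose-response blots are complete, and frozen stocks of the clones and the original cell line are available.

A result based on HA alone could label cells as half-depleted when they hold a normal supply. Should the knock-in double resting abundance, halving it would merely undo the edit's effect. Because such shifts cannot be reliably predicted, unedited cells will define 100%.

**Measurements.** Parent and clones will receive vehicle or dTAG-13 in at least three biological replicates, harvested at matched density. Targeted mass spectrometry of native peptides, normalised for input, will give abundance. Proliferation will be recorded in every group over at least three doublings.

**Estimates.** We will report three ratios with 95% intervals: B, vehicle-treated clone over vehicle-treated parent; r, dosed clone over vehicle-treated clone; and the primary quantity, W = B × r.

**Validity.** The compound must leave parental abundance and proliferation unchanged. HA and peptide estimates of r must agree.

**Decisions.** Only conditions with W below 0.5 address the question. Otherwise, depletion will be strengthened. An elevated B with a growth defect relieved by dosing will suggest overexpression. Unimpaired proliferation at low W will not be reported as dispensability.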